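A cell biologist would expect an inhibitor of the signalling protein Rho to lower the cell's total active Rho. Yet in blood vessel cells, DLC1 can block activation at the bottom membrane while whole-cell assays show no fall. Active Rho elsewhere swamps the suppressed pool. Any total can misrepresent a change confined to one of its parts.

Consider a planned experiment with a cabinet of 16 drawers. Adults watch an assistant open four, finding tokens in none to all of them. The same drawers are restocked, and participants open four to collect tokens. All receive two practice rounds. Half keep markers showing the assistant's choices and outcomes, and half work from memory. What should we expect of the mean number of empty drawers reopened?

The outcome pools people who need not respond alike. When only some respond strongly, the others dilute their response until it seems modest and universal. Here the group corresponds to the cell, and anyone who changes approach corresponds to the bottom membrane. We should suspect a higher mean without markers, easily misread as everyone forgetting a little.

That direction comes from grid-search tasks, where hiding a demonstration can lead a minority of adults to copy it entirely, failures included, despite practice and good comprehension. Why is unknown, and whether drawers do the same needs checking.

Unlike a membrane, this subgroup has no known position, so identify it from choices. Leaving out all-token demonstrations, classify as copiers those who reopen all four drawers on at least half their trials. Someone remembering two tokens and guessing the rest matches only once in 91 attempts. Compare conditions with and without copiers before estimating any memory cost.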